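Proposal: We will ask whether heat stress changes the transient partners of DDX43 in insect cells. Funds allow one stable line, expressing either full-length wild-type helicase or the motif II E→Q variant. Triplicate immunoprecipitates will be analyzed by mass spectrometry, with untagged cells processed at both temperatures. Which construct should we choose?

Review: Heated proteins sticking to beads would be the obvious objection, but your untagged controls cover that.

The choice turns on whether an inactivating mutation can be trusted, unchecked, to preserve complexes. An enzyme that cannot finish its cycle isn't necessarily resting at the stage its partners recognize, even if a homolog does.

The homolog here is Vasa. With DDX43, E→Q retains RNA in ATP but gives poorer Argonaute recovery. Any partner pushed below detection at both temperatures would have its stress response hidden, and with one line you'd never know.

Make the wild-type line. Try preserving its complexes at harvest with 1 mM EDTA in place of magnesium and no added ATP, in both lysis and wash buffers. Pilot this against 5 mM magnesium acetate with and without AMP-PNP, normalizing Argonaute to bait. For the full experiment, split each lysate into conditions with and without nucleotide, since either can lose partners that the other keeps.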